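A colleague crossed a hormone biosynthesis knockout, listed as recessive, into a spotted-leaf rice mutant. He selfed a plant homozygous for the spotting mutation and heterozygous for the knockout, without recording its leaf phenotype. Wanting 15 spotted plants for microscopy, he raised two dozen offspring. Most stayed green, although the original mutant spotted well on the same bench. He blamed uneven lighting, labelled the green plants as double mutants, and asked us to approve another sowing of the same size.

Both the labels and the repeat sowing assume that heterozygotes develop spots, and nobody has checked that. A mutation that is recessive for one trait can suppress another dominantly. In Arabidopsis atips1, losing one copy of SID2 prevents lesions, possibly because a signal falls below a threshold. That explanation is unproven and the example need not carry over to rice, so he should test his own material.

1. He should first find the heterozygotes by genotyping and inspect them under inducing conditions. This matters most, because they make up half the family. If they stay green while controls spot, dominant suppression is the leading explanation.

2. He should score the family beside the single mutant at matched light, day length and age, and test the counts against both 3:1 and 1:3. Reliable spotting in the controls argues against blaming the lamps.

3. He should calculate the spotted fraction as p = a/4 + b/2 + c/4, where a, b and c are the spotting frequencies with zero, one and two knockout copies. Complete recessive suppression gives 0.75, while complete dominant suppression gives 0.25. Until he knows, 0.25 is the cautious choice.

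4. He should choose N so that Np − 2√(Np(1−p)) is at least 15, giving about 97.5% confidence. At p = 0.25, 96 plants suffice, which means 120 seeds if germination is 80%. Another two dozen plants would supply only about six with spots.

5. He should withdraw the double-mutant labels until genotypes are available. Under dominant suppression, only one green plant in three is homozygous for the knockout, and the rest will produce some spotted offspring. As a check, the spotted plants should all carry two functional copies.

The sowing should be approved only with these changes.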